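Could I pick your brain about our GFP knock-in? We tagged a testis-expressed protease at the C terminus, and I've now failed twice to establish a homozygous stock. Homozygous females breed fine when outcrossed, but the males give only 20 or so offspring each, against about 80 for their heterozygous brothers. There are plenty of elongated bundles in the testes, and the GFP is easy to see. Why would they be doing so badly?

Most likely the tag partly impairs the protease, and one untagged copy covers for it in heterozygotes. Visible GFP doesn't prove activity, and elongated bundles can still fail to individualize.

Test the knock-in over a null or deficiency, alongside the untagged parental chromosome over the same:

- If only the knock-in males are subfertile, blame the allele. Sequence the locus and remove any leftover marker cassette. If it's clean, retag with a small epitope or at another site, avoiding signal peptides and propeptides.
- If both are fertile, suspect a linked recessive mutation. Backcross for five or six generations or use an independent line.

Meanwhile, keep the stock balanced and treat the localization cautiously. Checking seminal vesicles for sperm and staining cones with phalloidin will help place the defect. Both can look normal when only some cysts fail, so ruling out an individualization defect would take electron microscopy of mature cysts.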